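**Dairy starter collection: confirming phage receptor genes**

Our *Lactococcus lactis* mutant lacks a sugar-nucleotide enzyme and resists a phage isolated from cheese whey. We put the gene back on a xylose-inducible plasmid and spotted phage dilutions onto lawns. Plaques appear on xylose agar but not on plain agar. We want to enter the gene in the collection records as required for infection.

Test the empty-vector mutant on xylose before crediting the gene.

1. Titer phage on wild type, empty-vector mutant and complemented mutant, with and without xylose, because induction also supplies sugar.
2. Read the empty-vector xylose plate first. Sugar alone can restore infection, even without a known bypass or measurable polysaccharide recovery. This plate checks that possibility, which is unestablished for your strain.
3. Credit the gene only with sensitivity beyond that control. If both mutants are equally sensitive, repeat with the native promoter, since the sugar masks any complementation.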